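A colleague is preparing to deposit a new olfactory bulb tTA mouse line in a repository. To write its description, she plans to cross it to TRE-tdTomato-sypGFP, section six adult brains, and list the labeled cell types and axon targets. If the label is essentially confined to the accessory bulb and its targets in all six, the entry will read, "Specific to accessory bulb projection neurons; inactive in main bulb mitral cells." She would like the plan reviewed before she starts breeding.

Most people would start just as she does, with one bright reporter and enough mice to show consistency. That cannot support "inactive in main bulb mitral cells." With Neurog2-CreER and Cdhr1-tTA, this reporter leaves tagged mitral cells faint and their axons nearly invisible, even while accessory neurons shine. It might do the same with her line, and all six brains would then agree on a description that omits a whole pathway.

She should also cross the line to ROSA26-TRE-mGFP, collect at the same age, stain for GFP, and examine the mitral layer and piriform cortex. For a positive control, she should process both reporters with a driver known to capture mitral cells.

Mitral label with either reporter would make her line a mixed one. Absence counts as selectivity only for a reporter whose control clearly shows mitral cells and axons.

Any interim entry should merely list what was detected with TRE-tdTomato-sypGFP. I recommend adding the mGFP cross and the controls, and striking "specific" and "inactive" from the draft.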